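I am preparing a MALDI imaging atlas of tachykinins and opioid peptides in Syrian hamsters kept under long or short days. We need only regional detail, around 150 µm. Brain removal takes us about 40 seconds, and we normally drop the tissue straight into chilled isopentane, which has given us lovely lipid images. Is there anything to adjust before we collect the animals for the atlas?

Yes, add heat inactivation ahead of the isopentane. Peptidases survive freezing, so a routine that suits lipids can lose most of a labile peptide and leave misleading gaps in your atlas.

Transfer the whole fresh brain to a conductive stabilizer preheated to 95 °C, evacuate the holder, and start its structure-preserving cycle within one minute of decapitation, equally promptly in both groups. When it ends, freeze for storage at −80 °C. The slight deformation should be harmless at your resolution. Since this is extrapolated from rats, confirm the benefit against a few directly frozen hamster brains.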